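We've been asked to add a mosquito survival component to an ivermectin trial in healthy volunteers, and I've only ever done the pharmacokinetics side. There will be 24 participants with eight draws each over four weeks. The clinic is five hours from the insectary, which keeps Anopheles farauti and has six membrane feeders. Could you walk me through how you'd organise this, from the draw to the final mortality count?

I'd freeze plasma at the clinic and feed in batches, so mosquito supply never dictates draws.

- Spin heparinised blood, freeze three 1 mL aliquots plus your PK sample at -80 C, and ship on dry ice.
- Thaw once and reconstitute to 45% haematocrit with fresh, washed group O cells. Plasma alone can overstate or understate killing, depending on the species.
- Offer each sample to 50 starved females, aged three to five days, for 30 minutes at 37 C.
- Keep engorged females on sugar and count deaths daily, blinded, to day ten.

Run each participant's eight samples together, including their pre-dose control, in two randomised rounds. Four participants weekly takes six weeks of feeding and about 10,000 females. Pilot first, checking that reconstituted spiked plasma kills like fresh blood at matched, partly lethal concentrations. Repeat sessions exceeding 20% control mortality. Analyse survival against meal concentration (0.55 times the plasma value), allowing for participant and cup.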